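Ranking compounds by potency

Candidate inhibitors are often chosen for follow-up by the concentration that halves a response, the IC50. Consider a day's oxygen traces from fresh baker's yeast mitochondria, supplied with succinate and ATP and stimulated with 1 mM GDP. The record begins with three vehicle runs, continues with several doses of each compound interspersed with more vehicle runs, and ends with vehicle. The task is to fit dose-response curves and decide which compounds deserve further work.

Set the curves' 100% level without the day's first trace, and report that trace separately. Its GDP increment can be five times the later ones, which hold for hours. Including it inflates the reference and can give an inert compound an apparent IC50, even with randomized doses.

Calculate each increment as stimulated rate minus baseline. Confirm that the second, third and closing vehicle increments agree within normal repeatability; otherwise, repeat the series once controls settle. Then fit 100 × treated increment/mean interspersed vehicle increment against dose. Evidence for the drop covers only one strain, so inspect your own controls.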